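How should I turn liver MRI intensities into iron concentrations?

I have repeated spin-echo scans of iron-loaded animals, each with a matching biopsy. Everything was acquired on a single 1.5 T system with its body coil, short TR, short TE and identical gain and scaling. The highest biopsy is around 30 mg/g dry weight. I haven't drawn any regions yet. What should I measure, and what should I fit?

Your best starting predictor is simply the average liver intensity. You will probably be advised to divide it by paraspinal muscle to remove scanner scaling. But your scaling hardly moves, whereas muscle readings wander between animals and visits, and division passes that wandering into your estimates. The penalty is most apparent with short TR and iron under about 34 mg/g, which describes your data.

Here is how I would proceed.

1. On a central slice, draw a box roughly 10 × 10 mm in uniform liver, away from vessels and artifacts. Call its mean S. Draw an equal box in paraspinal muscle on that slice so you can test the alternative.
2. Fit ln(iron) = a + b × S, for instance with Passing–Bablok regression. Take the logarithm of iron only. You should get a negative b, and your prediction is exp(a + b × S).
3. Repeat with liver/muscle replacing S. Compare residual scatter over the concentrations you care about, and accept the ratio only if it reduces error. Rank correlations can match even when precision differs, so don't choose by those.
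4. Account for repeat visits with a mixed model, giving each animal a random effect and letting residual variance depend on signal.
5. Leave out one whole animal at a time, predict its iron, and plot the percentage differences from biopsy.
6. Image a phantom regularly to catch drift. If gain, coil, scaling or scanner changes, the raw calibration is lost, and working across that change requires a reference or relaxometry.

Should you later need to reach around 100 mg/g, acquire at TE 12 ms and TR 1200 ms and use the ratio, which has a small edge at that timing.

The supporting evidence is narrow, so let your own residuals decide. Surface coils, fibrotic livers and patients each need their own validation.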